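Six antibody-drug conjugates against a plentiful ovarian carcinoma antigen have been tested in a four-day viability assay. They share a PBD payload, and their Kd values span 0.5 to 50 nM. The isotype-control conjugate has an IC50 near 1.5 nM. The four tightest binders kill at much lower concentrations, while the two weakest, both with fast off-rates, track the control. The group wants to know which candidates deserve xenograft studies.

The selection rule follows from two competing routes to cell death. Nonspecific uptake and free payload kill at around the isotype's IC50, so targeted killing is visible mainly below that concentration.

Targeted delivery requires binding. From Kd = C × free antigen / bound antigen, the bound fraction is C/(C + Kd), neglecting avidity. At 1.5 nM, this gives 75% for the tightest binder and 3% for the weakest. Overlap with the control is thus uninformative for the weak pair. In an animal, their quick release may even help, by reducing trapping around vessels and target-mediated clearance.

It follows that entry should depend on internalization, conjugate quality and specific binding measured well above Kd. Test all qualifiers alongside the isotype, matching molar dose and drug loading. Because excess drug conceals poor delivery, cut doses about threefold until the groups diverge. Because differences emerge late, track circulating antibody for at least three weeks and tumors for six to seven. Prefer the tolerable candidate with the most lasting low-dose control. This reversal has limited supporting evidence, and the dose series tests whether it applies here.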